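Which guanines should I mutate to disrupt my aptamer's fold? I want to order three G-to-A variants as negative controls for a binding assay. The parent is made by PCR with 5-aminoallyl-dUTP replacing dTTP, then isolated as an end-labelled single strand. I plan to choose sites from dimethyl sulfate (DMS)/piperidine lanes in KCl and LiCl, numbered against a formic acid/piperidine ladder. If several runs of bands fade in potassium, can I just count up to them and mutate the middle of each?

Choose protected guanines, but settle the numbering before you order, because a simple purine count can send you to the wrong residues.

Enzymatically made aptamer DNA like yours is cleaved at aminoallyl-dU in both the formic acid and DMS reactions. Where thymine would give nothing, you get a band in both lanes, which is exactly how guanine normally looks. Every such band counted as a purine shifts the assignments after it, and checking one lane against the other won't catch this. You could mutate a guanine outside the quadruplex and end up with a negative control that still folds.

Here is how to get the coordinates.

1. Flag every substituted position on your parent sequence. Do this before naming a single G, since it makes the biggest difference.
2. Use the modified parent itself for the ladder.
3. Probe it in 50 mM KCl and in 50 mM LiCl. Give each 20 μl sample 2 μl of 10% DMS for 2 minutes at room temperature. After quenching and precipitation, use 1 M piperidine for 30 minutes at 90 °C.
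4. Follow the sequence from the labelled end, matching ladder bands to A, G and aminoallyl-dU and DMS bands to G and aminoallyl-dU. How strong the extra bands are, and whether each site yields one, isn't established, so leave a place for each without forcing a match.
5. For a check on band identity, run the parent and a dTTP-made copy through DMS/piperidine in lithium, in neighbouring lanes. Look for added bands at the flagged sites. Compare the patterns, as modified fragments may migrate differently.
6. Label the aminoallyl-dU bands separately and score protection only at guanines. A modified-site band next to a faded tract is no evidence of an exposed G.

Then order your three variants at central guanines of the protected tracts, using those sequence-based numbers.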